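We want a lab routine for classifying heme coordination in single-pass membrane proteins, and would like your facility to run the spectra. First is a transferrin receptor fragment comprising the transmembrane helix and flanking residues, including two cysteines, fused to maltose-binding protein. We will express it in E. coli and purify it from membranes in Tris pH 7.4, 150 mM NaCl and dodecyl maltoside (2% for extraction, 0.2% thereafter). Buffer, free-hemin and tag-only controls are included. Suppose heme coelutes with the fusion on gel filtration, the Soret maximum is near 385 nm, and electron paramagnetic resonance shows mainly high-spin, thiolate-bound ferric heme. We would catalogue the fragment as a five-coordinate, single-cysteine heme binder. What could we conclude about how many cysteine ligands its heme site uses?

The controls address free hemin and binding to the tag, and coelution supports association with the fusion, although hemin can also travel in detergent micelles. Thiolate ligation is more persuasive, since neither the buffer nor mature maltose-binding protein supplies a thiol. Together with a Soret maximum near 385 nm and a high-spin signal, it would reasonably indicate one cysteine ligand for most of the heme in this sample.

The catalogue entry, however, assumes that the sample preserves the site. A single helix offers little enclosure, and transferrin receptor is normally a dimer. Its heme could therefore sit between two helices and take one cysteine from each, in which case the coordination would depend on the helices staying together.

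That makes the detergent important. Dodecyl maltoside at 0.2% is about 4 mM, over twenty times its critical micelle concentration, giving roughly 30 to 40 micromolar micelles. Extraction uses ten times more. At low micromolar protein, micelles would outnumber helices and could separate a weak dimer, especially one lacking its ectodomain. A two-cysteine site could then retain heme through one cysteine and give exactly the proposed spectra. None of the controls would reveal this, and gel filtration position is ambiguous because of the tag and micelle. Cysteine substitutions would not settle it either, since both ligands could be the same residue in different subunits.

Such disruption is only a risk, but it would change the classification and could recur throughout a routine for single-pass proteins. I would therefore record one cysteine ligand in 0.2% dodecyl maltoside, with the number in the membrane undetermined. Before cataloguing the fragment, repeat the spectra in lipid bilayers with several copies per vesicle. A low-spin species with a split Soret near 370 and 450 nm would point to two cysteines, while unchanged spectra would support the single-cysteine assignment.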